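Dear colleague,

A plant microscopist would naturally assume that a buffer giving bright staining with one antibody will serve for the next. Yet the salty buffer that suits CCRC antibodies can make LM and JIM antibodies label cell walls weakly, probably by loosening their binding. A concentrated ingredient that one reagent tolerates may interfere with another.

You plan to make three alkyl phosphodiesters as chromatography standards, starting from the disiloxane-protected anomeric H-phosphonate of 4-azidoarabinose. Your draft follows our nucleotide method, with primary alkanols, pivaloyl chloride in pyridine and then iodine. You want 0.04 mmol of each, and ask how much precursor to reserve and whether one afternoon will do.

Both estimates depend on a bulk ingredient borrowed from another system, where its side reactions happened not to matter. Your pyridine corresponds to the salt, and your sugar to the sensitive antibody, although the chemistry differs. Present in vast excess, pyridine can drive the activated phosphorus group off the anomeric carbon, diverting much of the sugar into an N-glycosyl pyridinium salt. A budget based on nucleotides would leave you short.

Use 2,6-lutidine, which is too crowded to attack readily, and book two days before purification. Coupling needs about 22 hours, with ³¹P NMR checks so that you stop when it finishes. Then allow an hour at 0 °C with iodine in 50:1 lutidine/water, keeping pyridine out here too. At about 40% yield, reserve at least 0.1 mmol per standard, and preferably 0.15.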